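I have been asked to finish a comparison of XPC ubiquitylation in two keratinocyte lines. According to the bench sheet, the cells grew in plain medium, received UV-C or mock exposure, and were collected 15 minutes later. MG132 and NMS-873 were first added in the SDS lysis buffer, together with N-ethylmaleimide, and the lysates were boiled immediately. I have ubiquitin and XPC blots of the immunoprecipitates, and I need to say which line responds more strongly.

Do those inhibitors change my reading? Given to living cells before UV, either can weaken the response, probably by stranding ubiquitin in older conjugates. Findings differ among labs, so I would check any future pretreatment against vehicle. Here, though, the drugs arrived at lysis. The cells had already responded with their ubiquitin supply undisturbed.

I can quantify as usual. I will divide each smear by its recovered XPC, normalize to that line's mock sample, and compare induction across replicates. A weaker increase can be read as a weaker response.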